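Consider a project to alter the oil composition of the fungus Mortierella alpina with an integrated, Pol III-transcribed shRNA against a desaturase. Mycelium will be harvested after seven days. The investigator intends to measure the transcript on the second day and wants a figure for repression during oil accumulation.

Repression should be measured at the age it is meant to describe. Such knockdown can fade in aging cultures of the oil-producing protist Schizochytrium, which makes it a risk worth checking in this fungus.

Assay three independent transformants by RT-qPCR on days two, four and seven, using same-age controls without shRNA and a reference stable across phases. Where a decline matters, test the construct with and without fission yeast RNA-dependent RNA polymerase, which can help in Schizochytrium. Retain the early figure if it holds, and otherwise report the late measurements, never a fixed discount.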